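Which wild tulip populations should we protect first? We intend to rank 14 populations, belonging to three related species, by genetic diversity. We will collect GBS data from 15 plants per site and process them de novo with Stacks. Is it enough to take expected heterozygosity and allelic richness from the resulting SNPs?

Those statistics are suitable, but they depend on which variation your reference lets you see. Near-identical reference tags hide SNPs, and cstacks can omit most shared tags in a plant panel spanning several species. Either could distort a ranking, though whether cstacks does this in tulips needs testing.

Give every per-plant consensus sequence a sample label, pool them as a synthetic FASTQ, and merge with ustacks -m 1, trying -M 2 -N 4 first. Apply a 50% or 70% presence cutoff. Next, use all-against-all blastn to find groups at least 98% identical, and leave one tag from each. Only then align and call genotypes.

For the test, put your best-covered and most divergent plants through both merges under matching thresholds. Roughly equal counts let you use either. If ustacks captures almost all the cstacks tags plus many others, inspect those others for repeats and excess heterozygosity, since wrongly merged loci would inflate diversity. Drop the suspect tags, then rank populations within each species using the collapsed reference.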